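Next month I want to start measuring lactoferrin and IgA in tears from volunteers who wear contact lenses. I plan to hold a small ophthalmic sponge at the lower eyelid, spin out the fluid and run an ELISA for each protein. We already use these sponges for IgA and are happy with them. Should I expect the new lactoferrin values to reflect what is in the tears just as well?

Ordinarily I would trust a familiar sponge, but success with IgA says nothing certain about lactoferrin. In salmon skin mucus, absorbents lower readings selectively: medical wipes reduce C5 with no detectable loss of specific IgM. For my tears, a falsely low lactoferrin value is a risk to check.

I'll split several capillary-collected samples, weak and strong, and spin matched portions with and without sponge. On shared plates, I'll calculate each protein's recovery as 100 × sponge concentration / sponge-free concentration. If both are consistently high, the sponge stays. Otherwise, I'll test other materials and collect separately for the affected protein.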